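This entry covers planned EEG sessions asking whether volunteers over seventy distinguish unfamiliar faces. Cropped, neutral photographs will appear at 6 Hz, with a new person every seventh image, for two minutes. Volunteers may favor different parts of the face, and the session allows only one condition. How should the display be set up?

1. Do not shrink faces to neutralize gaze. In young adults, 3° faces weaken identity responses, and most people miss significance at some fixation positions. Treat this as a risk in older volunteers.
2. Judge the display by the identity response, because the 6 Hz peak can stay significant when that response is missed.
3. Start at 6.7–12° tall, with fixation just below the nasion. Detection in young adults roughly plateaus at 6.7°.
4. Pilot the display, since older people may need a different size. Adopt it if most show significant identity responses.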